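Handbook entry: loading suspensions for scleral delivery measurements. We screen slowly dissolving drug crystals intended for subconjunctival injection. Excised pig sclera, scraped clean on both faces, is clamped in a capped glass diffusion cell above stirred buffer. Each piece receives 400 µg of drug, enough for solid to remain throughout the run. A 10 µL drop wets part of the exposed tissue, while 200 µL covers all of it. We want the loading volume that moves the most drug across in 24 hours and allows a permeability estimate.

Use 200 µL. In a living eye, a small, concentrated depot can deliver more to the retina than a large, dilute one, possibly because spreading increases loss to conjunctival blood vessels and lymphatics, or because large blebs leak. This preparation is bare, excised sclera in a closed cell. It has no circulation and no needle track, so the usual diffusion reasoning applies: more wetted area gives more transport.

1. Inspect the tissue, measure its thickness, and mount it with the outer face upward. Check the seal, because leaks look like high permeability.

2. Fill the receiver with degassed buffer at 37 °C and remove any bubbles under the tissue, since they reduce the working area.

3. Resuspend the crystals and apply 400 µg in 200 µL. Full coverage makes the area equal to the known opening, while excess solid keeps the liquid near saturation. Assay a duplicate aliquot, because settling can alter the dose.

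4. Replace the cap so that evaporation does not shrink the donor volume or dry the tissue.

5. Sample the receiver at regular intervals over 24 hours, replacing each sample with warm buffer. Keep its concentration below about a tenth of solubility so that the gradient is maintained.

6. Plot cumulative drug transferred against time, correcting for the amounts withdrawn. Fit the linear portion, because the initial lag reflects drug building up within the tissue.

7. Calculate apparent permeability as P = slope/(A × C), where A is the exposed area and C is the dissolved donor concentration. Measure C after removing the crystals, since only dissolved drug drives diffusion.

8. Assay the donor, tissue and receiver at the end, because poor recovery can reveal adsorption or degradation.

Report the result as transport across isolated sclera. Choose the injection volume for live animals separately.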